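Dear student,

An assay that needs two things to happen will underreport the first whenever the second fails. Cells built to detect seeds of the Parkinson's protein α-synuclein can stay blank when given brain extract that really contains them. Possibly seeding alone is insufficient, and the aggregates must also keep up with cell division.

Similarly, bacteria that cleave the polysaccharide levan can turn agar containing it cloudy, and a screen for clear zones discards them. Transparency probably requires the fragments to be broken down further. The mechanisms differ, but each screen loses true positives.

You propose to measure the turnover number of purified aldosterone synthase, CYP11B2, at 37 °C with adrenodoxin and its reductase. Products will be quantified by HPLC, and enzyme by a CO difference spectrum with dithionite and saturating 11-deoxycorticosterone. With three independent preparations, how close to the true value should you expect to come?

Your two requirements are that the enzyme be folded and that dithionite reduce it. Molecules meeting only the first resemble the missed seeds and clones. They will contribute product without entering your denominator, so expect kcat to be too high, however well the preparations agree.

Incomplete reduction is known for both CYP11B2 and its close relative CYP11B1, where it persists with saturating substrate. For CYP11B1, using 5 mM Cymal-5 instead of substrate gives the fully reduced CO complex, but for your enzyme that remedy needs testing. Try it while recording absolute spectra. Success should show as a peak near 448 nm, with no remnant near 392 nm or growth at 420 nm. Separately, add steroid to unreduced enzyme until the spectrum stops changing. Provided that the protein is pure and the high-spin shift complete, calculate its concentration with ε393 = 96 mM⁻¹ cm⁻¹, and prefer that value if reduction remains partial.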